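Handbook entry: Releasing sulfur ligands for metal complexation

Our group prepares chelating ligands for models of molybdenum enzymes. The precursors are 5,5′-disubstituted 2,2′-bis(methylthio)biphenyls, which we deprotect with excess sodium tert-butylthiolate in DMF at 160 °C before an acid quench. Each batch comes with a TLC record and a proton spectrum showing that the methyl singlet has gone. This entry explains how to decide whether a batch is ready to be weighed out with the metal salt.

Release a batch only after showing that it still contains two sulfurs. Under these conditions, the biaryl can lose one and form a dibenzothiophene as the main product. That compound cannot serve as a dithiolate ligand, yet it has the same symmetry and aromatic coupling pattern as the dithiol and disulfide, and it also lacks SMe.

1. Obtain an accurate mass with soft ionization, because the formula separates the candidates. For a precursor of mass M, calculate M − 28.031 for the dithiol, M − 30.047 for the disulfide and M − 62.019 for the dibenzothiophene, allowing for the ion observed. If the lightest species could be a fragment, request sulfur analysis.

2. While waiting, inspect the protons ortho to the biaryl bond, recognizable by couplings of about 2 Hz or less. Ring closure puts them in the bay of a planar system, at roughly δ 8 to 9 in CDCl₃. The twisted dithiol and disulfide should appear further upfield. Use similarly substituted references, since substituents also move this signal.

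3. Never enter "disulfide" merely because SH signals are absent, as the dibenzothiophene has none either. Treat a small portion with borohydride. A disulfide should give a thiol that can be reoxidized, while the dibenzothiophene should remain unchanged.

4. When firm proof is needed, compare spectra with a sample whose ring was already present. For aryl substituents, brominate dibenzothiophene at positions 2 and 8, then perform a Miyaura borylation and a Suzuki coupling. Those positions match 5 and 5′ in the precursor.

5. If sulfur has been lost, reject the batch, because reduction cannot restore it. Try a cooler or shorter deprotection and follow the sulfur count in aliquots.

Evidence for this closure is narrow, and its mechanism, scope and temperature threshold are unknown. Check each new precursor, and do not extend the warning to sulfides without the 2,2′-biaryl arrangement.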